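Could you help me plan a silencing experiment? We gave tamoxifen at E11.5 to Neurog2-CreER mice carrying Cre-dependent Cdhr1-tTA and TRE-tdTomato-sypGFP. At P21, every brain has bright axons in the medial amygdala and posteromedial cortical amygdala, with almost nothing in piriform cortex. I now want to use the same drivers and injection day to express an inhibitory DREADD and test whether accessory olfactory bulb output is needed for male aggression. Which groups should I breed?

Breed an anatomy cohort first, because this induction probably captures main bulb mitral cells too. TRE-tdTomato-sypGFP labels accessory neurons brightly but barely shows main bulb mitral axons, so a mixed early-born population looks accessory-specific in every brain. Your DREADD is a separate transgene and may be expressed in the cells that tdTomato missed. You could then impair main olfactory signaling and credit the effect to the accessory bulb.

1. Find out which cells recombine. Cross Neurog2-CreER to the directly Cre-dependent Tau-mGFP-nLacZ reporter, induce separate litters at E10.5, E11.5 and E12.5, and examine nuclei in both bulbs.
2. Test your current reporter at E12.5, when mitral tagging peaks. If piriform cortex is still nearly blank, its appearance at E11.5 excludes nothing.
3. Repeat the E11.5 induction with ROSA26-TRE-mGFP, keeping both drivers, the dose and the collection age unchanged. Give this cross priority, since it directly tests whether the selectivity survives a change of transgene.
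4. For each reporter and subtype, calculate labeled cells divided by layer length, and subtype count divided by all labeled cells. The small accessory bulb can be densely labeled while supplying a modest share of the neurons you would silence.
5. Trust the projections on which the reporters agree. If only mGFP shows piriform fibers, accept them once you have traced them to labeled mitral cells and excluded processes of local cortical neurons.

Expect main bulb projections to appear. In that case, either find a more selective way to reach the accessory bulb or reframe the question around early-born bulb output neurons.

Then breed DREADD-positive and DREADD-negative littermates, all exposed to tamoxifen, and test each genotype with ligand and vehicle. Map expression of the DREADD itself in both bulbs, since no reporter can guarantee where it will be expressed.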